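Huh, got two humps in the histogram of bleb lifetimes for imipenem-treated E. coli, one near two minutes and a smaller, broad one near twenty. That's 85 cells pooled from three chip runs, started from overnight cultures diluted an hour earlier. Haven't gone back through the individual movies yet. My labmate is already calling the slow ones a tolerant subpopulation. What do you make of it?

It's too early to call them tolerant. I'd suspect mixed growth states or detached blebs. An hour after dilution some cells are still leaving stationary phase, and slow growers lyse slowly. Even gentle flow can also pull blebs off, and they then escape the growth that drives rupture. A bleb lasting twenty minutes doesn't show that the cell survives.

I'd check in this order:

1. Split the histogram by run and chip position. If the slow cells cluster, suspect flow, drug delivery, temperature or degraded imipenem, which should be made fresh.
2. Watch the slow cells' movies. Detachment may not apply to your drug and chip, so look for a gap or independent movement, followed by a plateau in bleb radius. Also look for missed lysis, tracked ghosts or successive blebs scored as one. Imipenem rounds cells too, which can be mistaken for blebbing.
3. Plot lifetime against each cell's elongation rate before treatment. Short, slowly growing cells in the late hump would support carryover from the overnight.
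4. Replot as a survival curve, censoring cells that were lost or still intact at the end. With 85 cells, binning can create a small hump. Count detachment as a competing outcome, since simply dropping those blebs also biases lifetimes.

Then repeat with cultures diluted at least 1:1000 and grown to an OD600 near 0.2, alongside your current preparation at the same flow. If the hump disappears only in the new cultures, it was the inoculum.

If it persists in every run among attached blebs, wash out the drug and look for regrowth, then run a time-kill assay. A slowly killed fraction whose progeny have the original MIC and killing curve would support your labmate. Until then, I'd call them long-lived blebs.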